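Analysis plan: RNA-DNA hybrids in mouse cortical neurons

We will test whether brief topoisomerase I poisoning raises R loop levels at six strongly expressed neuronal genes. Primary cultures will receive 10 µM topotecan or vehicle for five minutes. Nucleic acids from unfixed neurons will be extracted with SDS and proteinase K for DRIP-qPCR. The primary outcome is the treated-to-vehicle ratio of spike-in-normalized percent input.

Before lysis, every culture will be rinsed with PBS and kept in drug-free medium at 37°C for 15 minutes so that Top1 can reseal DNA. Adding SDS sooner would denature the trapped enzyme, leaving permanent nicks that probably let neighboring hybrids unwind during extraction. Vehicle cultures have few such nicks, so the ratio would understate induction or miss it, even after normalization. Because this interval comes from selected loci in human cancer lines, we will first compare it with immediate lysis in neurons, expecting larger gains after recovery.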